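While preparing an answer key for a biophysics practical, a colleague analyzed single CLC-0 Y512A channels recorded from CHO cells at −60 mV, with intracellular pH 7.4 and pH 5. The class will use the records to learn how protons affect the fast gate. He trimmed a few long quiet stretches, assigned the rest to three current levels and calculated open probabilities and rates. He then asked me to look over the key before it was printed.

The key needs recalculating, because his trimming leaves slow-gate closures in the data. Despite its reputation for suppressed inactivation, Y512A inactivates around once a second at pH 7.4 and more at pH 5. Closures lasting less than 200 ms hide in the tail of the fast closed times. They reduce apparent open probability and opening rate but hardly alter closing rate, so students would attribute part of the slow gate's pH response to the fast gate.

He should begin by looking at a 5 Hz filtered copy, where slow closures stand out, and keep a separate 100 Hz copy for three-level idealization. Next he should plot the cumulative zero-current dwells semilogarithmically and fit the first straight stretch to find τ₀. A tail above that line indicates inactivation.

The essential repair is to strike out every zero-current event longer than 5τ₀, together with its full duration and the steps into and out of it. At pH 7.4, that means about 50 ms. The pH 5 records need their own cutoff, as would any new voltage, chloride concentration or temperature.

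From the retained times T and transition counts N, indexed by the number of open pores, he can calculate Po = (T₁/2 + T₂)/(T₀ + T₁ + T₂). Each pore opens at α = (N₀₁ + N₁₂)/(2T₀ + T₁) and closes at β = (N₂₁ + N₁₀)/(2T₂ + T₁). Missed events need correcting wherever dwells approach the filter's dead time.

The key should test whether the levels are occupied in proportions (1−Po)², 2Po(1−Po) and Po², and whether τ₀ is close to 1/(2α). An N₁₂/T₁ above α points to remaining inactivation. It should also state the share of time discarded and how the answers move with cutoffs from 4τ₀ to 10τ₀. Very brief slow closures cannot be cut out, so records failing these tests need a model containing inactivated states.

For next year, C212S should give much cleaner records at pH 7.4, though it also inactivates more at pH 5. Evidence for that preference is sparse, so he should examine a heavily filtered pilot recording first.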